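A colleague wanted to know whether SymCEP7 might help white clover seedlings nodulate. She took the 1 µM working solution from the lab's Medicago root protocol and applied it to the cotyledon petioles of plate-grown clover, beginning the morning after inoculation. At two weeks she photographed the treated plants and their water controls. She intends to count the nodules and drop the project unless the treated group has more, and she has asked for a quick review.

The concentration was chosen for roots, yet it went onto shoots. Root-applied peptide mostly stays outside the endodermis, while a petiole drop avoids that obstacle. Medicago shoots given 1 µM consequently seem to be overdosed, and nodules come later and in smaller numbers. Promotion occurs from 10 pM to 10 nM and has vanished by 100 nM. Clover also responds positively to 10 nM, although nobody should assume its inhibitory threshold matches Medicago's.

Her late start could also erase a benefit, since the susceptible root zone responds for only about two days. Disappointing counts would therefore be no reason to abandon the project.

She should rerun with water and a tenfold series spanning 1 pM to 1 µM, using roughly 24 plants per level. The 10 µl drops should go on by inoculation and be replenished daily for five days without runoff. Support for the timing rule is slight, so a late 10 nM group is worth including. She should score early and at day 14, test each level against water in both directions, and repeat independently.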